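Can a label be harmless in one combination and disruptive in another? Mouse brain slices keep similar daily rhythms whether or not the clock protein PER2 is fused to luciferase. Yet adding its partner CRY1 lengthens the cycle less in the fusion line. The fusion possibly alters their interaction, though other differences between the mice could contribute. Passing one test doesn't clear a label for every pairing.

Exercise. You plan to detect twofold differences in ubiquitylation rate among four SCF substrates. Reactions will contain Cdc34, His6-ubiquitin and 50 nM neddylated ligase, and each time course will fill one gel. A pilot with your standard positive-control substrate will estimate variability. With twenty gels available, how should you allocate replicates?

Solution. A labelled component is again being tested in one combination and trusted in others, where it may disturb different contacts. Ubiquitin corresponds to PER2, the pilot to the untreated rhythm, and each new substrate to added CRY1. A sensitive substrate would look slow on every gel, so replication would only make a wrong ranking more precise.

His6 on ubiquitin can greatly depress modification of one substrate while another of the same ligase is spared. How often this happens is unknown, and there is no correction factor. Switch to 75 µM untagged ubiquitin, including in the pilot. Provisionally give each candidate three time courses and one without ligase, leaving four gels for the pilot. Rank initial ligase-dependent conversion rates from the untagged reactions alone.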